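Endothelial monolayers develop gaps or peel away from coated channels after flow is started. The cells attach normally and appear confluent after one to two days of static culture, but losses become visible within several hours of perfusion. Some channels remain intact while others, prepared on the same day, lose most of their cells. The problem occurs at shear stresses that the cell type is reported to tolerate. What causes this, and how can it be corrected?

When channels prepared together behave so differently, the likeliest cause is air bubbles, which strip cells as they pass. Equilibrate medium, tubing and slides in the incubator overnight, prime the lines fully, join connectors liquid to liquid, and fit a bubble trap just upstream. Clamp the tubing while connecting, since pressure surges also dislodge cells.

Next is an abrupt start on a weakened monolayer. Channels hold so little medium that cells can look confluent while starved. Feed once or twice daily during static culture, and begin flow at about 1 to 2 dyn/cm², stepping up to the target over several hours. Add a pulse damper if using a peristaltic pump, and check each channel's actual flow if they share one.

Uneven coating is the third candidate. Try fibronectin at 50 µg/mL for an hour at 37°C, without letting it dry. PDMS should be plasma treated just beforehand.

To distinguish these, record a time-lapse of the first few hours alongside a static control. Sudden bare streaks indicate bubbles, gradual gaps suggest poor adaptation, and lifting sheets suggest weak coating or overgrowth. If the static channel deteriorates too, look at feeding and cell health.

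Should losses persist, use lower-passage cells and anchor the matrix covalently, for example with aminosilane and glutaraldehyde on glass or PDMS, rinsing thoroughly before seeding.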